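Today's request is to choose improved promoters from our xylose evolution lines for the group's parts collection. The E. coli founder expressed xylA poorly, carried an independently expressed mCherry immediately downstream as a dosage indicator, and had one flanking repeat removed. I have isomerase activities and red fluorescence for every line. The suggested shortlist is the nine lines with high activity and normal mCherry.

Before ordering cloning primers, I should ask what else passes that filter. Extra copies of xylA would, if the duplicated segment stopped before mCherry. Nothing selects for including the marker, however close it sits, and losing the repeat leaves repeat-independent duplications available. If few substitutions strengthen this promoter enough, those duplications could account for most of my shortlist.

So xylA dosage comes first. I'll streak the nine with minimal growth off xylose and keep a high-activity and a founder-like clone from each. For qPCR against a distant single-copy gene, ΔΔCt is (xylA Ct − reference Ct) in the clone minus the same in the founder. Copies equal 2^(−ΔΔCt) at efficiencies near 100%, and founder replicates show how much one copy scatters.

Next I'll sequence their promoters and divide each background-corrected fold gain in activity by copy number. Extra copies and a quotient around one leave nothing for a better promoter to explain. A much larger quotient deserves pursuit, but a variant enters the collection only if it raises expression when rebuilt in the founder.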